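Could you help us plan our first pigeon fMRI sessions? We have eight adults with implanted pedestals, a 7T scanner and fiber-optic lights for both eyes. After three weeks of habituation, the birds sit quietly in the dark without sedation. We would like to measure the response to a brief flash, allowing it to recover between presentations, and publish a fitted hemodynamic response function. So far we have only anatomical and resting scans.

Habituated pigeons close their eyes and doze between widely spaced flashes. That should weaken the average, and excluding sleepy trials may leave too few, so plan around keeping them engaged.

1. Obtain ethical approval to withhold water the night before scanning. Give free access afterward.

2. Clamp the pedestal rigidly, leaving the lower jaw free. Drinking then causes negligible head motion. Position a receptacle at the beak tip, with filling and emptying pumps, and confirm that each bird drinks.

3. During every 2 s flash, present about 0.2 ml for 1 s, whatever the bird does. Follow with 28 s of darkness. Collect five runs of 30 trials.

4. Monitor a piezoelectric sensor beneath the jaw, subtracting a nearby reference sensor to remove scanner interference. If drinking stops or responses fade, look for sleep or satiety.

5. Use single-shot fast spin-echo, which tolerates skull air cavities, with a 2 s repetition time and an effective echo time near 42 ms. Put saturation bands over the eyes and mask them before motion correction.

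6. Identify the responsive entopallium, which is primary visual tissue, from run one alone. Detrend its signal in the other runs, convert trials to percent change from the preceding 2 s, and average.

7. Fit the stimulus boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Initialize α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25. Bound the poorly constrained undershoot using pilot scans.

Expect a peak of roughly 1% near 5 s, with a half-maximum width of 4–6 s. These values are provisional, and water's benefit rests on practical experience, so check both in your pilots.

Report the function as a response to light plus water. Jaw movements activate nucleus basalis, rewarded cues recruit sensory and limbic areas, and regression cannot disentangle events that always coincide. For a purely visual estimate, add light-only and water-only probes while monitoring the eyes.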